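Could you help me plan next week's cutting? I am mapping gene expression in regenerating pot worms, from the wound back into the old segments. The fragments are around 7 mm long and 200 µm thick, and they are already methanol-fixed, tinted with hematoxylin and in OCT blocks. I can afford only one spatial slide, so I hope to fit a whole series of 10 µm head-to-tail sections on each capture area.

I would move the fragments out of those blocks, because you cannot count on their having frozen level. Subtract length times the tangent of the tilt from the diameter, then divide by section thickness. You get twenty head-to-tail sections at best, seven or eight at one degree, and none at two. Truing the block face won't level the worm inside.

Freeze some OCT on the chuck and shave it flat. From then on, preserve the head angle and the chuck's rotation, which you should mark. Clean the old OCT off a cold fragment and settle it on the shaved surface. Contact all along the body is what matters most. Add chilled OCT and freeze it straight away, keeping the platform frozen. Pull the head back, remount to your mark, let the temperature settle, and collect as soon as tissue shows.

The RNA seems to tolerate this, but evidence is slight. Before using your slide, practice on extras and compare their RNA integrity with that of unmoved fragments.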